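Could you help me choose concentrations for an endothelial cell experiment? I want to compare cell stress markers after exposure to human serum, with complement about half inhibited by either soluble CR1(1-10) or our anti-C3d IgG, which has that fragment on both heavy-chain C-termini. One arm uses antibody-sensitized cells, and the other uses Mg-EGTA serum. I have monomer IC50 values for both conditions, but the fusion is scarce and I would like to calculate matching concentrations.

Your Mg-EGTA arm isolates the alternative pathway, where two tethered CR1 units probably grip clustered C3b together. Halving the monomer concentration would give roughly three to six times too much fusion there. Start by dividing the monomer's molar IC50 by 6 to 12 for that arm, and by about two for the sensitized, classical arm, which lacks comparable synergy. These factors come from serum assays and may shift on your cells. Run a small side-by-side titration in each arm at your working serum dilution, then use the measured IC50 values.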